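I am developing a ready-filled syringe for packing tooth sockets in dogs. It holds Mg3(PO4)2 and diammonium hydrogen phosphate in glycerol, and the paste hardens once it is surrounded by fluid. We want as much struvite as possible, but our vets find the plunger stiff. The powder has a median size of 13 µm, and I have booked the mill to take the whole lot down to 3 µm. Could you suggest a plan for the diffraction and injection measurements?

Mill only a quarter of the lot. Your paste must draw in its water as the glycerol leaves, and fines appear to obstruct that exchange. Grinding everything can almost abolish struvite, which needs six crystal waters, in favour of dittmarite, which needs one. Expect no gain in conversion and possibly a stiffer plunger.

1. Wet-mill that quarter in ethanol to 3–4 µm, dry it, and blend one part with three parts coarse powder. This eases injection, probably through better packing, at some cost in struvite.
2. Prepare an all-coarse control and a blend with fewer fines. Keep salt at 20% of powder mass and the powder-to-liquid ratio at 2.95 g/mL throughout.
3. Record plateau force in the vets' own syringe.
4. Immerse socket-sized plugs at 37 °C, then quantify struvite, dittmarite, newberyite and residual powder by Rietveld refinement on days three and seven.
5. Adopt the lowest fines content the vets accept, and retest stored syringes, which can stiffen within weeks.

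This advice rests on a single recipe, so let your control confirm it.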